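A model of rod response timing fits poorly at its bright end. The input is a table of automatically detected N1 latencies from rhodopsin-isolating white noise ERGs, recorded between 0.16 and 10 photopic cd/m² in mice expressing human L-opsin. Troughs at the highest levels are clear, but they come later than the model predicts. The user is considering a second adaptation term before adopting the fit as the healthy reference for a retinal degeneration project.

The likely cause is that the table mixes two different waveforms. In dim light, the rod response has a trough near 32 ms and a peak near 60 ms. Around 2.5 to 10 cd/m², it can give way to a nearly full-sized mirror image of the cone response, positive near 15 ms and negative near 40 ms. The detector labels that inverted P1 as N1, and an extra model term would merely fit the mislabelling.

Sort the waveforms before refitting.

1. Obtain two rhodopsin-isolating and two L-opsin-isolating recordings per luminance at matched mean chromaticity, along with a steady-background recording.
2. Recompute the impulse responses by cross-correlation with the relevant pigment's excitation, and process the background identically to estimate noise. An LED waveform is an unsafe reference because it may be in counterphase.
3. Overlay each rhodopsin trace on the noise, the dimmest rod trace and that level's L-opsin trace multiplied by −1. Score resemblance with signed correlation, as r² cannot distinguish a match from its mirror image.
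4. Keep only normally shaped rod responses in the latency and amplitude curves. This is the essential repair. Report inverted levels in another panel, without reversing them or substituting zeros.
5. Remeasure the retained traces, using the first 6 ms as baseline. Take N1 and the late trough N2 from baseline, P1 from N1, and latencies from zero lag.
6. Correlate the repeats point by point. Agreement may almost vanish around 2.5 cd/m², so treat that level cautiously.
7. Refit, and state the luminance range over which the reference is valid.

Inversion does not by itself establish a calibration fault. Signalling through horizontal cells might explain it, but this is unproven and spectral errors remain possible. Evidence across laboratories is mixed, so use your overlays to establish whether a transition occurs in your preparation.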